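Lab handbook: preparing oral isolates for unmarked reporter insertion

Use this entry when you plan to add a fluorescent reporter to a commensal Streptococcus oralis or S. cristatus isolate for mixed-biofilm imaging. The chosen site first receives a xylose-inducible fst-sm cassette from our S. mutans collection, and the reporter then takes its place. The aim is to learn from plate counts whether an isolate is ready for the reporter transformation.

1. Insert several cassette variants at the chosen site, including XylR(A7T), stocked as IFDC4. Do not choose by S. mutans performance. A7T and A7S are alike there, but about a thousandfold apart at spxB in S. gordonii DL1, where A7S is effectively inert. Our species need their own comparison, and every variant may fail.
2. Keep several independent clones of each and sequence the whole cassette, because transfer can introduce mutations.
3. Plate serial dilutions with and without 1% (wt/vol) xylose. Antibiotic resistance shows that the cassette is present, but only these plates show that it can suppress unedited cells.
4. Plate the original isolate and a known working strain alongside, to catch sugar sensitivity or faulty agar.
5. Require normal growth without xylose and about a thousandfold fewer colonies, or better, with it. Weaker selection buries reporter clones in background.
6. If nothing passes, rebuild independently before changing variant or selection method, since the counts cannot tell you what went wrong.
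7. Freeze a passing clone and use it for all reporters at that site without repeating the comparison.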